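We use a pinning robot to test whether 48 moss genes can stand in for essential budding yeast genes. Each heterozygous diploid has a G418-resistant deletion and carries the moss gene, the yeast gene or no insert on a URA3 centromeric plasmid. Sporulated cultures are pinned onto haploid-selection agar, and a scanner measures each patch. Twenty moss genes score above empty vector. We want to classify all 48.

A patch's signal is background growth plus the number of rescued spores times their average growth. Weak rescue shrinks the second term, so background can hide it. Selection plates may miss roughly a third of real complementation, sometimes even by the native gene.

To remove background, separate the spores. Dissecting n tetrads gives 2n wild-type and 2n deletion spores. If a fraction p inherits the plasmid, each class contains about 2np carriers. Ura+ wild-type spores therefore estimate how many deletion spores had a chance of rescue. Since p is below one, rescue can give three survivors as well as four.

So dissect all 28 negatives beside both controls on nonselective medium. Start with twenty tetrads each, continue to about fifteen Ura+ wild-type spores, and allow a week. Recurring G418-resistant, Ura+, 5-FOA-sensitive colonies establish rescue, however small. Their absence counts only if the native gene rescues and empty-vector deletion spores die. Confirm plasmid dependence for the twenty positives too.

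The miss rate is thinly supported, its cause is unproven, and laboratories disagree, so compare your scanner and tetrad calls.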